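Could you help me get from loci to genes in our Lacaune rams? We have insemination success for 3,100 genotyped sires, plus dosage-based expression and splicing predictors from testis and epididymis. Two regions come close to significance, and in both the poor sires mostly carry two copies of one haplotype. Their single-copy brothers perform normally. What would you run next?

That pattern looks recessive, and additive testing dilutes it. Refit your mixed model, coding reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and then 0/0/1. Keep each variant's more significant result, flipping the sign for 1/0/0. Wherever this beats the additive scan, feed the unthresholded statistics into both S-PrediXcan and coloc.abf.

Keep your dosage predictors, since carriers can have altered transcripts without losing fertility. This approximation has had little validation, and choosing between codings inflates significance, so inspect off-peak inflation and accept only significant genes with PP.H4 above 0.8.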